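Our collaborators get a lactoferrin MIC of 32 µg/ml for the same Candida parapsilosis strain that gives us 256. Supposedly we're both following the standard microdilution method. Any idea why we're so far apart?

Most likely you're using different lactoferrin. Iron saturation and the content of active fragments vary between suppliers and lots, enough to explain an eightfold gap, which is beyond normal assay scatter. Compare certificates and settle on one lot. Even at similar iron saturation, the purer, more intact product can be much weaker, probably because it lacks those fragments.

Medium is my next suspect, because trace iron and salts both weaken lactoferrin. Match the RPMI formulation, glucose, MOPS, pH and water quality. After that, compare actual bench protocols. CLSI and EUCAST are both "standard", but EUCAST uses about a hundred times the inoculum and ten times the glucose. Lactoferrin also often inhibits only partially, so 50% inhibition at 24 hours can be several wells away from complete inhibition at 48.

Start by exchanging raw readings and applying the same endpoint, which costs nothing. If the gap remains, swap powder and medium, and have each lab test both proteins in both media, with fluconazole as a control. Whichever component the MIC follows is your cause. If it stays with the lab, check inocula by colony count, match the plate type and exchange fresh cultures from frozen stocks, especially if fluconazole disagrees too.

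If it follows the powder, look for fragments by SDS-PAGE at 2 and 100 µg per lane. Then strip iron from both and retest at matched protein concentrations to see how much of the gap iron explains.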